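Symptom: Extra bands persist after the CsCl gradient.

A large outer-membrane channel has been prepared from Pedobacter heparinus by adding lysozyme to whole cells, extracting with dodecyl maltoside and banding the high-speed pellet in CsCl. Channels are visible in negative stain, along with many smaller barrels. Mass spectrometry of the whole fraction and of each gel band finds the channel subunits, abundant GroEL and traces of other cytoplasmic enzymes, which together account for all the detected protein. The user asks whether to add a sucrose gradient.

Action: Add the sucrose gradient and keep the existing lysis procedure.

A further gradient can be a poor investment when the major contaminants share a peptidoglycan-binding domain, as OmpA-like proteins do. That pattern suggests that wall fragments have survived treatment of whole cells and are carrying those proteins along with the target. The remedy in that case is to digest the detergent-extracted pellet with lysozyme and EDTA and spin it down again.

Here, everything other than the channel is cytoplasmic. GroEL is a barrel of about 800 kDa that pellets because of its own size, and it explains the smaller particles. There are no wall-bound proteins to release, so moving the digestion offers little and exposes the channel to needless warming.

Remove the CsCl, layer the sample on a 10–40% sucrose gradient containing the usual salt and detergent, and separate by sedimentation rate. Inspect the fractions by SDS-PAGE, pool those richest in channel and poorest in the roughly 60 kDa GroEL band, and remove the sucrose before staining. Confirm the identities of the remaining bands.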